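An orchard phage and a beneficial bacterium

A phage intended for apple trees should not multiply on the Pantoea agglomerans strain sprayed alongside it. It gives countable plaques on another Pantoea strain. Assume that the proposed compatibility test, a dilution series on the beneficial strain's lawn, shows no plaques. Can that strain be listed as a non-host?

Passage the pair in broth first. Plaques require visible killing as well as multiplication, and in Acinetobacter baumannii some phages multiply in liquid without them. That is not established for Pantoea, but would make your listing wrong.

Without multiplication, n hundredfold transfers leave the starting concentration divided by 100^n. Three days at the strain's growth temperature, with two daily transfers, thus reduce 10^4 plaque-forming units/ml to about one. Far more implies replication, though not necessarily impaired growth.

Count on the plaquing strain, alongside phage-only, bacteria-only and known-host controls. Record "no infection detected" only if the phage vanishes while thriving on its known host.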